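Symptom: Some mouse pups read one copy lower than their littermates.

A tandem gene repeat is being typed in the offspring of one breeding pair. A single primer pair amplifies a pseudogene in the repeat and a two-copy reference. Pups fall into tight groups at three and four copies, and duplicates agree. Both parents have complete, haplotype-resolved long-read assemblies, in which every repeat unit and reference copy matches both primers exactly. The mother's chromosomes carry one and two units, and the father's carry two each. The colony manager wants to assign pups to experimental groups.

Accept the calls and assign the pups.

A clean result that is one copy lower deserves suspicion when the sequence under the primers is unknown. In an outbred population, a variant can stop one copy amplifying, especially in a pseudogene, and the sample then falls reproducibly into the next cluster down. Such calls need independent markers before they can be treated as true counts.

Here, every copy the pups could inherit has been sequenced and matches both primers, as have the reference copies. There is no primer-site variant to pass on, and a new mutation in those few bases is far too rare to explain a group of pups. The two classes follow from ordinary inheritance. Each pup receives two units from its father and either one or two from its mother, giving three or four in roughly equal numbers over many litters.

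Check the usual calibrators and no-template control, round each value to the nearest integer, and record it as the copy number. This family needs no additional assay or qualifying footnote.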